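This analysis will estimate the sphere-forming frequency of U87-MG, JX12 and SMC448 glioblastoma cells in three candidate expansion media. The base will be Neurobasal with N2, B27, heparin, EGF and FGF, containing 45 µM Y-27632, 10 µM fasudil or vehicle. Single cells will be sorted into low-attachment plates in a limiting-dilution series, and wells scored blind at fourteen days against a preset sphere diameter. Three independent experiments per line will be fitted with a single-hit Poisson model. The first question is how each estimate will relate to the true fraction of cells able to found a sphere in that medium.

A limiting-dilution fit uses only the proportion of negative wells at each cell dose, so a side effect matters if it turns a well positive without a founder, or negative despite one.

The inhibitors come first. Y-27632 at 45 µM and fasudil at 10 µM can affect kinases besides ROCK, and could kill or slow some cells. Such concentrations are generally tolerated in culture, however, and ROCK inhibition tends to protect dissociated cells. More importantly, the target is the fraction able to found a sphere in that medium. Any toxicity belongs to that quantity and does not bias its estimate. The same applies to the effects of heparin, supplements and growth factors.

The low-attachment surface also encourages cells to stick together, particularly U87-MG, and ROCK inhibition may alter how tightly they pack. Merging founders does no harm, since the well counts as positive once either way. A false positive requires non-founders to reach the cutoff together. As a rough estimate, a 100 µm sphere holds one to a few hundred cells, so wells seeded with a few to a few dozen still need substantial proliferation. Aggregation or mutual support would matter mainly at high doses, where it would tend to appear as a departure from single-hit behaviour.

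Dissociation and sorting can injure cells or occasionally miss a well. With ordinary viable-singlet sorting, this should cause a modest downward error shared across media, while recovery from dissociation is itself part of founding a sphere from one cell.

Each estimate should therefore approximate the true sphere-founding fraction for that line and medium, within its confidence interval, with founding defined as reaching the preset diameter by day fourteen. The media can be compared as planned. A higher frequency would mean that more cells survive and grow into spheres there, without by itself establishing greater stemness.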